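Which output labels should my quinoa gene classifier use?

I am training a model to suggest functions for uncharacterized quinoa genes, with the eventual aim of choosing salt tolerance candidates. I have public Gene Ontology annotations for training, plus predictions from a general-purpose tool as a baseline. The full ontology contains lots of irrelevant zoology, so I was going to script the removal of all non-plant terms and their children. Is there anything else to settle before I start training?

Change that script first, because a model can never predict a label you have removed. Some broad GO terms were defined with animals in mind, while their descendants or regulatory terms were curated for plant genes. Deleting downward therefore costs you real biology, including parts of root development. Grow the label set upward as follows.

1. Collect experimentally supported terms from all green plants. Expect a final set of very roughly ten thousand terms. Using one crop alone would miss common functions.
2. Include terms constrained to occur only in plants, even unannotated ones.
3. Add every ancestor, logging which terms brought it in.
4. Flag taxon constraint conflicts and read the annotations behind each. Their frequency is unmeasured, so count them in your release. Keep real plant processes regardless of their ancestors, and keep effects on other organisms if useful. Reject apparent computational predictions bearing manual evidence codes, then recompute the ancestors.
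5. Expect valid terms to pull in oddities such as circulatory system development. You can follow only "is a" and "part of" links, or keep these nodes in the graph but hide them from output. Both remedies are reasonable but untested.
6. For each baseline prediction outside the set, climb every path and take the most specific allowed ancestor. You may get several. Save the original and treat them as hypotheses.

Now audit both sides. Justify every experimental annotation you lost, and trace surviving animal terms to their sources. Search the excluded terms for valid functions nobody has annotated yet. Halotropism is worth checking for your project. You can add it manually, although your classifier cannot learn it without training examples.

This approach rests on worked plant examples, and better prediction accuracy has not been shown, so evaluate it on held-out experimental annotations. It also gives poor coverage in little-studied clades. If you only wanted broad categories, a GO slim would do.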